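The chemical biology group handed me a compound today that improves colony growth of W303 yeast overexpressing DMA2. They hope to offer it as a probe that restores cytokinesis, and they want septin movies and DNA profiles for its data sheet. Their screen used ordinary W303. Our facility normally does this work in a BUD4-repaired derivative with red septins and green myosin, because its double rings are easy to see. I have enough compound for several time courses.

If I switch to our house strain and division still fails, I will not know whether to blame the compound or Bud4. Repairing that gene can turn a complete genetic rescue into one where rings constrict but cells stay joined. The mechanism is unknown, and I have no evidence either way for compounds, so I must test both alleles.

That makes eight conditions: control and DMA2-overexpressing cells, each with vehicle or compound, each with repaired or natively truncated BUD4. The tags must match.

All eight get spot tests, including uninduced plates, and cytometry. I will induce half an hour before releasing from G1 and collect into the second cycle, looking for 1C to reappear or 4C to build up. The four repaired conditions and both truncated overexpression conditions get movies at two-minute intervals. Septin loss without splitting counts as clearance, and constriction gets its own score.

Once vehicle-treated cells show the defect with each allele, I can list clearance, constriction, division and growth by allele. Better colonies alone cannot justify the words "restores cytokinesis."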